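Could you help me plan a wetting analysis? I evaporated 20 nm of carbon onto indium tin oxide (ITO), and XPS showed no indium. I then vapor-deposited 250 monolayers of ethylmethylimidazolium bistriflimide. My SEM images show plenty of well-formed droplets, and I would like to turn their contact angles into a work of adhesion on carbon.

First establish that the carbon is still there. Ionic liquids can displace or lift it, and your XPS predates the liquid. Expect openings by roughly 200 monolayers.

Image between droplets at 20,000–100,000×, looking for ITO grains and retracted carbon against undosed coated and bare references. Check suspect patches by AFM for steps near 20 nm. Then dose fresh samples with 25, 50, 100, 150, and 200 monolayers, and calculate adhesion only at doses the coating survives. If your present sample has opened, report its angles as apparent values on an altered surface.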